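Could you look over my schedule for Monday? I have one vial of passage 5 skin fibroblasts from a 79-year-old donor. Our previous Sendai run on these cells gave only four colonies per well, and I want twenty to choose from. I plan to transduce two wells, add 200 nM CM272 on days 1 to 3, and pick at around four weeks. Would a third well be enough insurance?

Please take CM272 out of this run, because all three wells could come up empty. Sendai supplies the factors only while its RNA keeps replicating, and the drug switches on antiviral interferon genes in fibroblasts. It cannot reprogram a cell that has lost the vector. A third treated well would share that risk.

Here is what I would do.

1. Expand the vial and freeze a reserve.
2. Transduce without the drug. Twenty colonies at four per well requires five wells, so plate seven for a margin.
3. If that yield is too low, move to episomal plasmids and treat after transfection. Start with 200 nM for 48 hours and confirm that the cells still divide. With that vector, a roughly threefold gain over vehicle is a reasonable hope.

Do not rely on pretreating and washing out before Sendai. That schedule is untested, and the antiviral genes would already be on.

The evidence is thin, and interferon is only the likely cause. If cells are spare, compare three treated and three vehicle wells, following vector RNA and viability through week one.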